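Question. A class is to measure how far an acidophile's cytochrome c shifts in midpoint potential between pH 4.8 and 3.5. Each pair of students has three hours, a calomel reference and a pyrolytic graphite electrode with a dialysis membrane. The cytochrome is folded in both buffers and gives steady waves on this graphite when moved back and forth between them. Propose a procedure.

Model answer. Acidifying a protein at an electrode calls for more evidence than a stable solution fold. Some proteins lose their response irreversibly there, apparently because they deform while adsorbed, leaving no trustworthy peak to measure.

For that to happen, the pH must pass outside the range tolerated by the particular protein on the particular surface. Here both values lie within a range already established for this cytochrome on this graphite, so an ordinary buffer exchange is appropriate.

Trap the protein, deoxygenate, and record at pH 4.8. Change to pH 3.5, allow equilibration across the membrane, and record the same film again. Average the anodic and cathodic peak potentials in each buffer, and report the difference.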